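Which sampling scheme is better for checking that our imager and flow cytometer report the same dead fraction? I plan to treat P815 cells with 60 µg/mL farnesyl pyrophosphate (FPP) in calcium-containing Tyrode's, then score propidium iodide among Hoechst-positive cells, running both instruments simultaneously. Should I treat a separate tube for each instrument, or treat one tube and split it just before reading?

Best answer: Continued dying between measurements would normally be the concern, but yours are simultaneous.

You are also mixing an agent with an ion that can take it out of solution, which makes the true dose uncertain. Calcium can precipitate FPP, and probably makes it look less potent. People seeking the lowest effective dose therefore give FPP in saline for 10 minutes before adding 2 mM CaCl₂.

That loss can only mislead you if your conclusion depends on dose. You are asking whether two instruments agree about the same cells, and they should agree whether a quarter or a half have died. Some FPP may well precipitate, but with a shared tube it affects both readings alike. Keep the Tyrode's and your usual addition, treat one tube, mix gently and split it.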